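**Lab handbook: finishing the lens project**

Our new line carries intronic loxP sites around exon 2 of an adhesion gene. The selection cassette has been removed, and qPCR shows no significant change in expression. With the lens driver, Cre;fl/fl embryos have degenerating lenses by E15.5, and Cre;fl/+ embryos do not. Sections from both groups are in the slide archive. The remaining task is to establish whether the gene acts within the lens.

1. Score Cre-negative fl/fl lenses beside stage-matched wild types and both archived groups. The insertions alone can nearly abolish gene function everywhere, which the archived comparison cannot distinguish from local deletion.
2. Stain adjacent sections for transcript and protein before degeneration begins, because even a cassette-free allele can yield RNA without protein.
3. Claim a requirement in the reporter-mapped lineage if Cre-negative homozygotes are normal. If they are partly affected, assign only the excess to deletion. If they are equally affected, report a constitutive hypomorph, because the site of action remains unproven.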